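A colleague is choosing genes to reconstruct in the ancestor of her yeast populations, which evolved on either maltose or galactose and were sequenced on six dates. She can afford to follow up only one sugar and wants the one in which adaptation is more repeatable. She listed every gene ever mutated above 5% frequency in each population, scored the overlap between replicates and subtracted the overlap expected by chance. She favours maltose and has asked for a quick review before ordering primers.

The order should wait, because her lists include mutations detected on only one date. These may be short-lived variants or calling errors. In Jaccard similarity, J = |A∩B| / |A∪B|, a gene hit briefly in just one replicate adds only to the denominator. Galactose could therefore rank lower despite equally repeatable lasting changes. Her cutoff admits anything that briefly passes 5%, and chance overlap is far too small for subtraction to repair the loss.

She should remove ancestral and synonymous variants, then count each mutation's detections within its population before grouping by gene. Next she should build gene sets from all mutations and from those detected at least twice. For each version, she should calculate the difference between sugars in mean J and test it by permuting population labels.

If the gap shrinks towards zero and galactose has more genes supported only by single detections, those detections probably produced her ranking. If it survives, they are not the sole cause. She should choose using the persistent sets, remembering that hitchhikers persist too.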